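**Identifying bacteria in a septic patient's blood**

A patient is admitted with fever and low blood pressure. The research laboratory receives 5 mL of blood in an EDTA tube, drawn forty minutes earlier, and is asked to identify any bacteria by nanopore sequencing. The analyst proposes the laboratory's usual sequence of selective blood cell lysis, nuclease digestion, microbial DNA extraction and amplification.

Host depletion is unnecessary for flagged culture bottles. Growth has usually made their DNA mostly microbial, so depletion offers only about 1.6-fold more useful sequence while risking impure extracts that destroy pores. Such broth is extracted directly with an inhibitor-removal kit.

This blood, however, has never been cultured. Nearly all its DNA is human, and direct sequencing would yield very few bacterial reads. The analyst should proceed as proposed: lyse the blood cells, digest the released DNA, extract the remaining microbes and amplify, carrying a negative control throughout.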